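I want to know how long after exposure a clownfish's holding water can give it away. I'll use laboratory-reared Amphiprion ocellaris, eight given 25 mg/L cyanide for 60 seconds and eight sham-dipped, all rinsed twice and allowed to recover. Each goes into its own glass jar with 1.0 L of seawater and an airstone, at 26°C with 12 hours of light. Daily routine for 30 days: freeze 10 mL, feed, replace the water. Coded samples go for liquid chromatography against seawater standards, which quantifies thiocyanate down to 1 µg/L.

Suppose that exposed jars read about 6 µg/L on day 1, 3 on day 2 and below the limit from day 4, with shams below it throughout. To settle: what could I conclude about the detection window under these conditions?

Your later negatives depend on excreted thiocyanate staying in the jar until you sample, so I would consider that first. At seawater pH it is a very soluble anion, which an airstone will not strip as it would hydrogen cyanide. It has little affinity for glass, particularly amid so much competing salt, and is stable under ordinary room lighting and when frozen. Some bacteria degrade it, but substantial removal within a day is unlikely in a bare jar with daily water changes. To hide continued excretion at the day 1 rate, losses would have to grow to more than 80% by day 4. Your early positives show that it survives this handling, and the halving between days fits ordinary clearance of a single dose.

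Carryover from the dip is another possibility, but two rinses should remove nearly all the adhering liquid, and what they remove is cyanide, whereas you measure its metabolite. Finding thiocyanate again after the water has been replaced, with negative shams, points to release from the fish. The total of roughly 10 µg would require uptake of about 5 µg of cyanide, the content of only 0.2 mL of your bath, which is plausible.

You can conclude that holding water reveals this exposure for about two to three days, and that it is no longer quantifiable from day 4 through day 30. Continued halving would put day 3 at roughly 1.5 µg/L, so the actual reading that day will settle the last positive day. State the window for this species, fish size and dose, with one fish per litre, 24-hour collections and a 1 µg/L limit. Excretion may continue below that limit, and greater dilution would shorten the window, so a negative sample from day 4 onwards would not show that a fish had never been exposed.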